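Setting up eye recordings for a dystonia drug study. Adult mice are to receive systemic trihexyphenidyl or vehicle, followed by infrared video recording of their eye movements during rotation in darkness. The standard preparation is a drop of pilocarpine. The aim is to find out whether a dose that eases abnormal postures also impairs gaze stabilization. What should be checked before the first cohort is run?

Trihexyphenidyl is a muscarinic antagonist, like scopolamine, after which pilocarpine alone seems, from casual observation only, to leave pupils too large to track. Adding brimonidine 0.2%/timolol 0.5% permits tracking with 0.3 μg/g scopolamine, but remains unproven with other antagonists. Pilot pilocarpine with and without it on separate days in trihexyphenidyl-treated mice, logging pupil size and lost frames for full sessions. Keep pilocarpine alone if it holds. Otherwise, adopt the combination once it tracks without reducing alertness, temperature or control gain. Give vehicle controls identical drops, so that eye treatment cannot explain a difference.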